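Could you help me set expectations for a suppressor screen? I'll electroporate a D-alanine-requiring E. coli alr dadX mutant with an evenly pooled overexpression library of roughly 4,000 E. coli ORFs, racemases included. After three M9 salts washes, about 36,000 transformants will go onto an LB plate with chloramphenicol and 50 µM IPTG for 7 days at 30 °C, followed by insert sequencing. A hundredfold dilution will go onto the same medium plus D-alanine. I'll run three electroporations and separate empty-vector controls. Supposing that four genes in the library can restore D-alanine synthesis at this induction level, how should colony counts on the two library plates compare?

I get about nine transformants per gene from 36,000 spread over 4,000 ORFs, so four rescuing genes should supply about 36 colonies. The supplemented plate receives a hundredth as many cells, but nearly all can grow, giving about 360.

Besides D-alanine, the plates differ a hundredfold in cell density, so cross-feeding would not cancel between them. Could rescued colonies feed enough neighbours to inflate the count? At the start there are only about 36 producing cells across the entire plate, which would release a negligible amount. Meanwhile, the other cells are on rich medium, trying to grow without a cell wall precursor, and should mostly lyse within hours. By the time colonies are large enough to release useful amounts, few neighbours should be alive. The dying cells themselves contain far too little D-alanine to support colonies, and three washes remove the carryover. An occasional satellite is possible, but it would sit beside an established colony and fail on restreaking. The empty-vector plates check carryover and chromosomal suppressors, although they cannot test feeding by true hits.

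I also wonder whether a rescuing cell is equally likely to form a colony on both plates. Chloramphenicol, IPTG and overexpression burden are shared, but on the selective plate a cell must make enough enzyme before its wall fails. A marginal suppressor could therefore be under-recovered. Given that these four work at this induction level and have seven days to grow, I would expect that to trim the count at most modestly.

I would expect roughly 36 colonies on the selective plate and 360 on the diluted D-alanine plate, about tenfold fewer on the selective one, corresponding to a rescue frequency of 0.1% after correcting for dilution. Sampling alone would give roughly 25 to 50 selective colonies per electroporation, and all four genes should turn up repeatedly in the sequencing.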